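A developmental geneticist would naturally assume that if changing a few bases silences an enhancer, a DNA switch for a gene, then deleting that whole neighbourhood must silence it too. Yet the deletion can leave it driving a reporter in embryos. Possibly a damaged protein complex at the altered site disables the rest.

What I take from this reading is that a small lesion can leave something obstructive behind, hiding what the remainder could do. Now to my own job.

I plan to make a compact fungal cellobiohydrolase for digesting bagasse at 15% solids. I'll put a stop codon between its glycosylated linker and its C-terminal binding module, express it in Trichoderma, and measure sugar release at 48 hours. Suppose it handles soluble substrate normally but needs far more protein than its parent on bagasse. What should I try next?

This too would be the smallest possible edit, with the surroundings left in place. Losing the module corresponds to spoiling the site, the linker to the damaged neighbourhood, and the catalytic domain to the rest of the enhancer. I might abandon a useful domain, believing it helpless without its module. The resemblance is only a pattern, though, and my deeper cut has to respect a protein fold.

In a xylanase, a leftover glycosylated linker can make biomass digestion worse than with the domain alone, exaggerating the module's worth. Findings are inconsistent across labs, so I can only suspect it here, and soluble substrate won't tell me.

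I'll next remove the linker too, stopping a few residues beyond the domain's last structured element, since a close shave may cost stability. After checking melting temperatures, I'll titrate all three forms over a hundredfold molar range at 15% solids. If the bare domain reaches the same yield on less enzyme than the linker-bearing form, it becomes my candidate.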